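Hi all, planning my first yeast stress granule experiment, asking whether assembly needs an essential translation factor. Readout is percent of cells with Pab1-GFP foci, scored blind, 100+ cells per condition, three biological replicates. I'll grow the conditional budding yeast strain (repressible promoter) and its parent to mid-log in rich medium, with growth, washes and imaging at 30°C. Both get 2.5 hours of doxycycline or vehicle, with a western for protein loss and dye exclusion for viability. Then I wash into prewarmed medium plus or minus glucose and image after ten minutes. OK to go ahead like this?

During the two and a half hours in doxycycline, a cell of the conditional strain stops making the factor's message and loses the existing protein through turnover and one or two divisions. A stable protein might be only partly depleted, but the western will show that, so unchanged granules would not be mistaken for proof that the factor is dispensable. If depletion is severe, the cell might fail to respond because it is dying, which dye exclusion addresses. The parent in doxycycline covers effects of the drug itself, and the conditional strain in vehicle covers the promoter replacement.

Next the cell is collected and washed. A temperature swing or a spell in a crowded pellet could move Pab1 into foci regardless of the intended treatment. Here, though, everything stays at 30°C, the medium is prewarmed, and the glucose-fed cells go through the same handling, so any such foci would appear in that control. The same goes for the wait under the coverslip. Mid-log growth means the cell has not already exhausted its glucose. Washing may remove the doxycycline, but ten minutes is too short to rebuild much protein, especially in a starving cell.

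Once glucose is gone, translation initiation collapses within minutes, ribosomes run off, and Pab1 can begin to gather. Ten minutes is on the early side of that process, so the response may not have peaked. However, the starved parent shows directly how much assembly is available to lose, and the comparison is made at a matched time. A reduction would mean impaired assembly at ten minutes, which is a sensible first result. Rich medium adds some green background, but that is shared across strains, and blind scoring keeps borderline calls from favoring either one. A hundred cells in each of three independent cultures should resolve the large difference expected from a real requirement.

Each way I can see this cell misleading you is either prevented by the handling or exposed by a control you already have. Go ahead as planned.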